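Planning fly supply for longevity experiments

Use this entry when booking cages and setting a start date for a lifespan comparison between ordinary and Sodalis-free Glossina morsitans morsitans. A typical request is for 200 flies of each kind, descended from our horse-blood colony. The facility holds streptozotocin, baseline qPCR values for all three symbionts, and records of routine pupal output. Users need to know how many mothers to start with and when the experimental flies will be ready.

1. Base the booking on feeding 0.5 µg/ml streptozotocin at every meal, because supply depends on repeated births. At 2.5–20 µg/ml, ovarian atrophy caps lifetime output at one larva per mother, and normal Wigglesworthia readings conceal the coming shortfall.
2. Start a pilot cage at emergence, feed every 48 hours, and mate on day three or four. The dose comes from one colony and needs local confirmation.
3. Count larvae per survivor against untreated females for two cycles or more, since sterility appears after the first.
4. Retain all pupae by cycle, as any cohort might qualify. Require negative Sodalis qPCR and microaerophilic culture in offspring, with working positive controls and age-appropriate Wigglesworthia and Wolbachia copies per host genome.
5. Divide 200 by the expected adult progeny per daughter to get the cleared daughters needed. Divide that by cleared daughters per pilot mother to get the starting number. Routine records alone ignore incomplete clearance.
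6. Intercross cleared flies without antibiotic so that direct exposure cannot distort lifespan. Fix the start date once their progeny test negative, and rescreen fortnightly.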